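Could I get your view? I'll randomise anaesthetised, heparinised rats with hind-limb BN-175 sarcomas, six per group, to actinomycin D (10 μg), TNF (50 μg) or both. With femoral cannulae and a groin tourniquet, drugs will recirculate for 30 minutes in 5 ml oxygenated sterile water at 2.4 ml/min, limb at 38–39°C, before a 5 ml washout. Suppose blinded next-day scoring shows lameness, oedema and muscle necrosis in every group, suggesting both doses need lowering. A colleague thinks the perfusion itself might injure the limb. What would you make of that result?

At first sight, damage in all three groups says that each drug is too toxic at its chosen dose. But every group also shares the perfusion, and none gets it without a drug. Would the mechanics be enough? I doubt it. Cannulation, half an hour under a tourniquet and warming to 38–39°C might cause some swelling or a brief limp, but muscle should tolerate them with a physiological perfusate.

Yours is sterile water, though, and that changes things. It has essentially no osmolality, against roughly 300 mOsm/kg in tissue, and these tiny drug amounts add almost nothing. Five millilitres is many times the blood volume of a rat's hind limb, so residual blood won't correct it, and at 2.4 ml/min the reservoir passes through about 14 times. Red cells will lyse, endothelium will swell and leak, and water will enter muscle fibres. I'd expect oedema, necrosis and lameness with no drug at all, and any tumour necrosis would be equally hard to interpret.

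So I wouldn't lower the doses on that evidence, or run the protocol as written. Use an isotonic perfusate, such as a balanced electrolyte colloid, for both circuit and washout, and add a vehicle-only perfusion group. Once those animals recover well, you can judge the original doses against them. The injury you describe is most likely osmotic damage from the water.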